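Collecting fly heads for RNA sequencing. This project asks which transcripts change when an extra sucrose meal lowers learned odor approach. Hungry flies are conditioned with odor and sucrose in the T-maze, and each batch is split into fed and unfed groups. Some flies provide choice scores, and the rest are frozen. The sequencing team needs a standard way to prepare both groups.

Sucrose alone weakens learned approach when flies meet it in housing-type vials, whereas sucrose in maze tubes leaves it intact.

1. Three hours after training, give five minutes on dried sucrose paper in agar housing vials. Feeding in the maze would yield transcripts from flies whose memory never weakened.
2. Add no odor, because even an unfamiliar one protects the memory.
3. Keep these vials even if training moves into vials, since changing context is not what matters.
4. Before sequencing, confirm lower scores than in parallel plain-paper controls, because the supporting evidence is limited.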